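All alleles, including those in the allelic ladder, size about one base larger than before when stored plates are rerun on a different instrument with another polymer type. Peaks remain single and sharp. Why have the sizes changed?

The sizes changed because the fragments migrate differently in the new polymer and instrument, and nothing is wrong with your samples. Capillary electrophoresis estimates size from mobility relative to the internal standard. Your alleles differ from that standard in sequence and dye, so changing the polymer, capillary length or run temperature affects them slightly differently. An offset of about one base between platforms is ordinary.

The allelic ladder is the best evidence here, because it has moved with the samples. Extra A addition during storage would generally affect particular loci, often leave split peaks, and leave the ladder unchanged.

Allele designations should stay the same once you analyze the plates for the new conditions.

- Call samples against a ladder from the same run, with at least one ladder per plate and preferably one every 16 to 24 samples.
- Use the run module, spectral calibration, panels and bins appropriate to that instrument, polymer and kit.
- Keep the size standard and sizing method, such as Local Southern, consistent, and check that every standard peak is labeled correctly.
- Compare the positive control and five to ten previously typed samples, including a microvariant if you have one. Identical allele calls, with peaks within 0.5 base of the corresponding ladder alleles, show that the offset is being handled properly.

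If the software rejects the ladder or flags alleles as off-ladder, first check that ladders from the old instrument are not being used in the same analysis. If it still fails, ask the kit supplier for settings for that polymer, or return to the supported one. For any markers scored by size alone, run reference DNAs on both systems and adjust the bins marker by marker, since the offset can vary with locus and dye.

Compare old and new results by allele designation, and record the instrument and polymer alongside any raw sizes. If the move is permanent, recheck your peak height thresholds too, because signal and noise levels differ between instruments.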